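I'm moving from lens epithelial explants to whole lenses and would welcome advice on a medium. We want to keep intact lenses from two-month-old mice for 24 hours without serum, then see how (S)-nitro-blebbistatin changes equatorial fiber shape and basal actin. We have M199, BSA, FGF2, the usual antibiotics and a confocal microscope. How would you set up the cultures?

The purpose of your medium is changing, from making cells become something new to keeping them as they are. Those jobs can require very different amounts of the same signal. When that signal also governs what you measure, either too little or too much gives you abnormal controls.

For these fibers, the signal is FGF2. Without it, hexagonal packing deforms and extra protrusions and stress fibers appear. At just 5–25 ng/mL, protrusions are oversuppressed and tips crowd together, which could conceal your drug's effect. The roughly 100 ng/mL familiar from explants would probably do at least as much.

Use 1 ng/mL FGF2 in every group. Make up M199 with 0.1% BSA, 2 mM L-glutamine and your antibiotics, and add 10 µL of 1 µg/mL FGF2 per 10 mL. Culture at 37°C in 5% CO₂.

Be sparing with the inhibitor too. Start at 40 µM, because fibers look abnormal at 50 µM, and match the DMSO at no more than 0.2%. Both recommendations rest on limited imaging evidence, so find the toxic concentration in your own medium and compare vehicle lenses with freshly fixed ones. You want smooth hexagons at the fulcrum, with lamellipodia still present a little further back.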